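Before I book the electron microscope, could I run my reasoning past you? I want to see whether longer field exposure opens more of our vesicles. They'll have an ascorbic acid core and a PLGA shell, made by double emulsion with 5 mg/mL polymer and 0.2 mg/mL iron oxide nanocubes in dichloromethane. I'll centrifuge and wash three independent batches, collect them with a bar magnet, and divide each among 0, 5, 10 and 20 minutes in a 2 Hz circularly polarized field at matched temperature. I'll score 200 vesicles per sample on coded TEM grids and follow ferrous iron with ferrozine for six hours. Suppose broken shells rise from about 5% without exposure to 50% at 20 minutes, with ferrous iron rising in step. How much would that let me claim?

The bar magnet could conceivably damage shells before exposure. A cube roughly 20 nm across, in a gradient of 10–100 T/m, feels at most a few tenths of a femtonewton. Even thousands together pull with only about a piconewton, giving stresses around pascals on a micron-sized vesicle, whereas PLGA yields at megapascals. Collection also aligns the cubes only briefly, while 20 minutes at 2 Hz applies 2,400 rotations. Most decisively, the unexposed sample undergoes the same collection, centrifugation and grid drying, so all that handling together breaks only about 5%.

The ferrozine signal has a different limitation. Ascorbate must reduce and dissolve the oxide, probably more slowly than shells open, and either ascorbate or accessible iron could run out. Saturation would flatten differences between exposures, however, so a signal rising in step with breakage argues against it mattering here.

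The result would support the claim that longer field exposure opens more vesicles, about 45 percentage points more at 20 minutes, with correspondingly greater ferrous iron production and no role for bulk heating. That rise far exceeds the counting error of roughly 3.5 points per sample. It would not establish the exact rupture mechanism or the fraction of ascorbate released. The microscope is worth booking.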